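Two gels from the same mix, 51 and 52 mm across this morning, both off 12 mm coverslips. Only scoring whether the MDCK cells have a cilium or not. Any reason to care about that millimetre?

No, that millimetre doesn't matter. Your gels expanded 4.25 and 4.33 times, a difference of about 2%, which is ordinary variation and about as close as you can read a wobbly gel edge with a ruler. It won't change whether a cilium is visible, so go ahead and score both the same way.

What can shift the percentage of ciliated cells is how you sample and count:

1. Take stacks that extend well above the apical surface. MDCK cilia point upwards and are now four times longer, so a single plane easily misses them.
2. Choose fields on the nuclear channel, at similar cell density, because ciliation depends strongly on confluence. Around 100 to 200 cells per gel over several fields is a sensible target.
3. Decide beforehand what counts, such as an ARL13B or acetylated tubulin rod at least 1 µm long before expansion, which is about 4.3 µm in either gel. With acetylated tubulin alone, check that it starts at a basal body, since cytokinetic bridges can look similar.
4. Score blind if you're comparing conditions, and leave out cells cut off by the stack.

Jot down both diameters, so that if you later want cilium lengths you can divide by each gel's own factor.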